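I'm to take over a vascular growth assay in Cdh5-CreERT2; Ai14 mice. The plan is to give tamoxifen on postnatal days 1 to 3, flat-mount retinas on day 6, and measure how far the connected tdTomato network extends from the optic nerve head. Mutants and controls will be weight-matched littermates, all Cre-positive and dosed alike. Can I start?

Differences in general development would be most people's first concern, but matching by litter and weight covers that.

I am letting a single reporter define a vessel. That goes wrong when a marker travels beyond its validation and meets other populations that share it. Certain bile acid genes overcall a pathway in short bowel stool, probably because other bacteria supply similar sequences.

This driver has such trouble in placenta. An E10.5 pulse labels endothelium and about 70% of blood progenitors at E12.5, but also sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, though not MCT4-positive layer II. Maternal spaces consequently resemble fetal vessels.

The neonatal retina, though, is a standard tissue for this driver, where independent endothelial stains have long established that the labeled network is vasculature. I'll go ahead, measuring from the nerve head to the red front in each quadrant and averaging per pup.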